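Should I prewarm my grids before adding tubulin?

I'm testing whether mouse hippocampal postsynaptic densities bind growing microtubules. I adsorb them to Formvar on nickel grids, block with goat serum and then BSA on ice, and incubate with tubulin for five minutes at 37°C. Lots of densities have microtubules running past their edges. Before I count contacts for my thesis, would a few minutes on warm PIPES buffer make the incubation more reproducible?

Best answer: Make that warm step another block. Use 10% goat serum plus protease inhibitors for 15 minutes at 37°C, rinse, and then add tubulin. A grid blocked only in the cold can be sticky at 37°C, possibly because new sites become exposed, and PIPES won't coat them. Your microtubules could simply be stuck to the Formvar beside the densities, so repeat the experiment before counting. Support for this fix is mostly qualitative. Check it on grids without densities: twice-blocked film should hold hardly any microtubules, while unblocked film should hold plenty.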